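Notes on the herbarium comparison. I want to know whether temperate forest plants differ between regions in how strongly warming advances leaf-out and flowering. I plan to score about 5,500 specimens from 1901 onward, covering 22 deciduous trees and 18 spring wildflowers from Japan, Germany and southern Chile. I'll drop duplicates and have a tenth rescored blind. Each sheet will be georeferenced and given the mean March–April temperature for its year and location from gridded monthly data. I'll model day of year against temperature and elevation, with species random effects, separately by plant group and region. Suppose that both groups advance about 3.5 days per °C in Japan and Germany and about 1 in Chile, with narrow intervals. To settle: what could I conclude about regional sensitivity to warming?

Your temperature window means different things in these regions. In Japan and Germany, March–April precedes or overlaps leaf-out and flowering. In southern Chile it is early autumn, and spring events fall around September–November. You would be relating Chilean dates to temperatures roughly five to eight months earlier, before the intervening winter.

That mismatch is large enough to produce your whole contrast. The slope against a proxy is roughly the true sensitivity multiplied by the correlation between proxy and actual driver, if their variability is similar. A true advance of 3.5 days per °C with a correlation of 0.3 gives about 1 day per °C. A weak positive correlation like that is plausible, since autumn and spring share geographic gradients and long-term warming, although their yearly anomalies are only loosely linked. Narrow intervals would just mean you had estimated the wrong slope precisely. By comparison, a few weeks' mismatch between Japan and Germany should matter much less, because adjacent spring windows overlap and are better correlated.

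You could conclude that both plant groups show similar sensitivities, about 3.5 days per °C, in Japan and Germany, but not that Chilean plants are less sensitive. Refit Chile with September–October temperatures, count days from 1 July so that late records do not wrap into January, and check all regions using equivalent windows preceding each species' mean event date. No rescoring is needed. I would expect the Chilean slope to steepen, though only the refit can show whether a real regional difference remains.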